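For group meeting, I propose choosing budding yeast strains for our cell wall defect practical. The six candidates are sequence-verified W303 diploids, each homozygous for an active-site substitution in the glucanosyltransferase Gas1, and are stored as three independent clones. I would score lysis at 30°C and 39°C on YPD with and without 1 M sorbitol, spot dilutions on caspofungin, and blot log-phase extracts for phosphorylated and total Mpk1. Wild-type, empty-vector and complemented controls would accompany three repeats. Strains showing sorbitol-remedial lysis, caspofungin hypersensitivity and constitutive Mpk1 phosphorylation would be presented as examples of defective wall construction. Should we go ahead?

We are using W303, which normally carries a defective SSD1 allele and has a somewhat fragile wall already, so there is a risk of seeing some lysis at 39°C without any help from Gas1. But our wild type shares that background and will sit on the same plates. If it suffers a little, we will see that and judge the mutants against it, with the 30°C plates to fall back on. For a practical, a sensitised background may even help.

Could we be looking at something the strains picked up along the way? Slow-growing wall mutants can accumulate suppressors, and sequencing GAS1 would not reveal those. Still, three independent clones should expose an odd one, complementation ties the phenotype to the gene, and the empty vector accounts for carrying a plasmid. Some plasmid loss on YPD could make rescue look incomplete, but it would hardly create a false rescue.

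We might also worry that sorbitol helps for reasons unrelated to the wall, or that Mpk1 is phosphorylated simply because cells are hot or entering stationary phase. Our extracts are from log-phase cells, with wild type alongside and total Mpk1 measured, so a mutant-specific increase should be interpretable. Sick strains can look drug-sensitive just by growing slowly, though the plain YPD plates show us their baseline. No single readout would persuade us, but all three together in a mutant of a glucan-remodelling enzyme are hard to explain another way. Some substitutions might impair folding as well as catalysis, yet either would give the defective wall construction we intend to show.

So yes, we should go ahead as proposed. We cannot be sure that all six candidates will meet every criterion, but finding that out is the purpose of the screen, and we can give the students those that behave most clearly across the three repeats.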